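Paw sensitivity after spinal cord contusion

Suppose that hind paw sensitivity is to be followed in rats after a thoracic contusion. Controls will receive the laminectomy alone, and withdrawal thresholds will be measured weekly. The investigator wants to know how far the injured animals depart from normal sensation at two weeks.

Normal thresholds cannot establish that operated controls have recovered. Two weeks after sham spinal nerve ligation with transverse process removal, at least some young male Wistar rats overreact to stronger forces, although threshold and weight bearing appear normal. Laboratories differ on this, and laminectomy needs its own check.

Add age-matched unoperated rats. At baseline and two weeks, grade responses to above-threshold filaments blind, from 0 (none) to 4 (licking or biting), and compare the groups' changes. Unless the confidence interval excludes a meaningful excess after laminectomy, use the unoperated group to define normal sensation.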